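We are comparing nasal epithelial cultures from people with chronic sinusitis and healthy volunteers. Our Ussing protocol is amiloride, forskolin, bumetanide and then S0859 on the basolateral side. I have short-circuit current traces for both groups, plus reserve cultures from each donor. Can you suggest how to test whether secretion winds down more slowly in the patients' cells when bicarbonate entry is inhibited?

A quick comparison could label one group slower when it simply has a larger opposing current. In bronchial cultures, S0859 triggers a small, temporary increase that CFTR block leaves standing and CaCCinh-A01 inhibits, hinting at calcium-activated chloride channels. That evidence is limited, so check whether your nasal cells do the same.

Run reserves from both groups through your protocol with CFTRinh-172 present, comparing S0859 with vehicle. If they match, no correction is needed. If an increase appears, time it and fit your existing traces only after it has passed, using I(t) = I∞ + A·exp(−t/τ).

You could instead subtract each baseline-corrected control, provided it returns to its starting level. S0859 depresses current without CFTR in certain preparations, and subtracting such a response would hide inhibition. For new recordings, apical CaCCinh-A01 is another option, once you have shown that it abolishes the increase without reducing CFTR current.

Compare donors' apparent τ values only if they hold steady with later fitting windows. If little decline remains after the increase, compare plateau inhibition.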